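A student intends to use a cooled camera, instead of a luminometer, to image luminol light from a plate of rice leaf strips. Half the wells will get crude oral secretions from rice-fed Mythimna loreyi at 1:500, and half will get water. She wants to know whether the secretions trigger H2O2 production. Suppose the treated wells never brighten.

1. Would that rule out a burst?

No. These secretions dim luminol assays even at 1:500, and the water wells lack that interference.

2. How can she tell whether imaging is affected?

The effect isn't established for other formats, so she should image 2 µM H2O2 in water, with and without working-strength secretions, using luminol after five minutes. Dimmer wells with secretions indicate interference.

3. What should she try if they are dimmer?

She should dialyze at 3.5 kDa, recheck the retained fraction, and apply it at 1:100, imaging beside water controls beforehand and at one, three and five hours.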